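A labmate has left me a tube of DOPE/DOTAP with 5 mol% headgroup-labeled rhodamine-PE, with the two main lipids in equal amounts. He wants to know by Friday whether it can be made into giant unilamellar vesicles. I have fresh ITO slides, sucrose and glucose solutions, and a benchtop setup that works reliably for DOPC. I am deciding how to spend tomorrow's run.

A quick bench run could make me wrongly report that this mixture cannot form giant vesicles. That much aromatic label promotes links between bilayers at room temperature, so the film can be fluid and still fail to swell. Plasma treatment and a higher field would not rescue it.

I will instead electroform for three hours with the chamber verified at 3 ± 1 °C, where the full mixture should be lamellar, using an amplitude above our DOPC setting. The mechanism is unproven, so I will check the benefit with a bench run that differs only in temperature.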